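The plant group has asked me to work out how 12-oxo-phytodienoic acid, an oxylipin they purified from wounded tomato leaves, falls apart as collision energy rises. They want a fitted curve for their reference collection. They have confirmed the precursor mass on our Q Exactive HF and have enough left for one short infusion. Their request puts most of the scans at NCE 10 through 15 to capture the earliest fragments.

Their favored settings all lie below NCE 18, where lipid mediator spectra on the HF often stay constant. This similar acid could spend the infusion repeating one spectrum. That is unconfirmed for their compound, so I will compare replicates at 10, 18 and 20. If only 20 differs, I will keep 10 as my single point inside the plateau and add 22, 24, 27, 32 and 40. If 10 and 18 differ, I will sample lower, and if none differ, higher. I will trust the fitted curve only above the edge I find.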